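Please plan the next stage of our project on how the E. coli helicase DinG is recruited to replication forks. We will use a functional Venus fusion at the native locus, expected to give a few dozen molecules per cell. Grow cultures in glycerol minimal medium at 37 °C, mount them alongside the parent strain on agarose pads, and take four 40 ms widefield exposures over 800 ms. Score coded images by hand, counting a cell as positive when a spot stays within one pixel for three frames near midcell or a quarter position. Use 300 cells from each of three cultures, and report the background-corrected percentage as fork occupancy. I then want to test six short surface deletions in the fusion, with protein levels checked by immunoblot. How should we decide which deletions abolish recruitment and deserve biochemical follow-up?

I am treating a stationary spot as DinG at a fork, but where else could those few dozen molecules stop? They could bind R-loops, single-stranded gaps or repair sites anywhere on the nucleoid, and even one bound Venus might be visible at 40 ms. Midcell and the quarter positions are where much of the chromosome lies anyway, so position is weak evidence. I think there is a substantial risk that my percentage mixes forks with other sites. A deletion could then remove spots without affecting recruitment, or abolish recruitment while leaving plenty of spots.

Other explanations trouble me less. Still, none of my strains shows how often Venus passes the three-frame rule without DinG attached, because the parent has no fluorophore. Could the tag alone make a positive cell? This cannot be settled from diffusion arguments. Limited experimental evidence suggests that free Venus can form persistent spots near midcell and the quarters, sometimes as often as a helicase fusion. Findings differ between laboratories, so I need my own baseline.

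Before building deletions, I will express unfused Venus from the native dinG signals, confirm similar brightness, and score it under code beside the full-length fusion. An mCherry-DnaN marker in each will help separate forks from other sites. The fusion must exceed free Venus at forks by clearly more than the variation between cultures, or I will report recruitment as undetected and postpone the screen. If it does, I will follow up deletions that retain normal protein levels but drop to that baseline. Leftover spots at that level are no evidence of retained recruitment.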